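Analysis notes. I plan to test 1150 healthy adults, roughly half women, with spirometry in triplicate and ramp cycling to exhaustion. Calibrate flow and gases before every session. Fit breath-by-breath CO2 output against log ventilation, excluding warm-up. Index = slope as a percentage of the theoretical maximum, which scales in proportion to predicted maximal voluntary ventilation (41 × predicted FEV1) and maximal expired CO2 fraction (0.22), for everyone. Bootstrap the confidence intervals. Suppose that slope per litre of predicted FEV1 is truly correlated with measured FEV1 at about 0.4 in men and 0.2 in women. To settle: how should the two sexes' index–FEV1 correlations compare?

I'll start with where this normalisation comes from. Estimating maximal voluntary ventilation as a multiple of FEV1 is a rule of thumb for adults with ordinary airways and respiratory muscles, and predicted FEV1 comes from healthy reference populations. The logarithmic fit needs a broad range of ventilation during progressive exercise. Healthy adults cycling to exhaustion have those properties, provided the reference equations suit their ages and background.

Still, I wonder whether one multiplier and one CO2 ceiling can serve both sexes. Women tend to have smaller airways for their lung size, so 41 might fit them differently, and 0.22 is a theoretical ceiling that nobody approaches. But the index is simply slope divided by predicted FEV1, multiplied by a positive constant. Even if the correct constant differed greatly between the sexes, changing it would only rescale each group's values, leaving the correlation within each untouched. It would matter for comparing mean indices or pooling the sexes, and I am doing neither here.

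I also wonder about mathematical coupling, because predicted FEV1 sits in the denominator and tracks measured FEV1 through age and height. That can shape the correlation and limits what I can say about mechanism. However, the supposed 0.4 and 0.2 already describe slope per litre of predicted FEV1, so any coupling is included in them. Measurement error could shrink both slightly, but with triplicate spirometry and a slope fitted over many breaths, it is very unlikely to halve the men's correlation while sparing the women's.

So I expect the index to correlate with measured FEV1 at about 0.4 in men and 0.2 in women. With around 575 per sex, the 95% intervals should be roughly 0.33 to 0.47 and 0.12 to 0.28. The difference should be about 0.2, give or take roughly 0.1, so bootstrapping it directly should show a stronger association in men.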